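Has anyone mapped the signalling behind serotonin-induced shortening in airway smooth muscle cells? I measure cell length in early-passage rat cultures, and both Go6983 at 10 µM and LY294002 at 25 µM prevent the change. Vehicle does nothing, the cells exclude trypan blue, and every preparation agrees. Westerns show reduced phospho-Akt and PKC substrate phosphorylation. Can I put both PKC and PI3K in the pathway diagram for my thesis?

For now, you can say that shortening is sensitive to those two compounds. Both reportedly affect L-type calcium channels, so they could be stopping it through the same off-target. That would happen in every preparation and need not harm the cells. Your Westerns establish that the drugs reached their kinases, but leave open whether this is why the cells stayed long.

Here is how to find out, with the second and third steps deserving most of your effort.

1. Look up what else each compound affects at your doses, paying attention to anything on both lists. Check that your cultured cells still have working L-type channels, as the channel explanation depends on that.
2. Inhibit each kinase by unrelated means. Wortmannin, at a maximum of 1 µM, suits PI3K. For PKC, try a cell-permeable pseudosubstrate, since a close relative of Go6983 may share its side effects. Cover fewer pathways if cells are limiting.
3. Block the channel directly, once with nifedipine and once with diltiazem.
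4. Run concentration series in resting and serotonin-treated cells. Needing much more drug to stop shortening than to reduce substrate phosphorylation is a warning.
5. Apply activators without serotonin, including PMA and something that mimics the receptor's canonical calcium signal. They show what is sufficient rather than what is needed, and PMA does not activate atypical PKCs.
6. Verify any inhibitor that seems inactive. Wortmannin is unstable in medium, so top it up during long incubations and blot for phospho-Akt at the end.
7. Measure another serotonin response, such as gene induction, separately. Its survival would suggest intact receptor signalling and a distinct branch for shape.

If independent perturbations of a kinase both prevent shortening, draw it in, as these drugs may well be acting on target in your cells. If the new inhibitor silences the kinase and shortening persists, your first result was probably off-target.

Be equally strict about the channel. Its blockers lose selectivity at high concentrations, so keep that arrow dashed until you have knocked it down and measured whether Go6983 and LY294002 reduce calcium entry.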